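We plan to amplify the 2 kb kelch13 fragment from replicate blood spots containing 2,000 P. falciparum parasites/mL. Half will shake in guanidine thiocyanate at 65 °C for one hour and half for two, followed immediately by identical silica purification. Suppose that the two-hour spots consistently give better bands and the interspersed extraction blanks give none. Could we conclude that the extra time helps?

Best answer: Most people would ask about amplicon contamination, but clean blanks among the samples make that an unlikely explanation.

You are also intensifying a processing step, and yields often turn downward when that goes too far. The setting has to lie past the optimum for this to happen. Overnight lysis does: it can leave sparse parasite DNA undetectable while human DNA looks better than ever.

Your longer treatment stops at two hours, which is within the working range and benefits this long amplicon, although it does nothing extra for short 18S targets. So yes, take the result at face value. Use two hours for kelch13 and purify straight afterwards, as planned.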